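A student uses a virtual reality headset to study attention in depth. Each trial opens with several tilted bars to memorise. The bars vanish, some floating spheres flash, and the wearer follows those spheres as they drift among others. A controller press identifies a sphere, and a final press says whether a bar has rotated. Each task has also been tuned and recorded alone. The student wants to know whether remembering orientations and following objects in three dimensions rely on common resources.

Question 1. Would unchanged sphere accuracy establish independence?

No. The bars must be retained from before the pursuit begins until after it ends. Wearers may protect the inner task and let memory take the loss. This can happen with well-tuned difficulty, and even though no response precedes the sphere judgement.

Question 2. How should the trial be rebuilt?

Display the bars while the target spheres are marked. Hide the orientations and marks together for the motion period. Freeze the scene and present a test sphere and test bars simultaneously. Only now tell the wearer which one to judge, choosing randomly. Both tasks then last equally long, and no report can disrupt another. Baseline blocks use the same scene with one set ignored.

Question 3. What would indicate mutual interference?

For each task, subtract dual-task log odds from single-task log odds, using ln[p/(1−p)] for accuracy p. Both differences should be reliably positive. Check this in each wearer, since the supporting evidence is sparse and concerns flat displays. The competition could arise during encoding as well as retention.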